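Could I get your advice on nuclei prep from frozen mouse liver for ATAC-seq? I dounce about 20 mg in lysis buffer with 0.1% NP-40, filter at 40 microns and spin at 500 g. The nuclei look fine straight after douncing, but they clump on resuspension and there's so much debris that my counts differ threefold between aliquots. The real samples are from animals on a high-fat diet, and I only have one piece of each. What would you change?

I'd add an iodixanol gradient, as in the Omni-ATAC frozen tissue protocol, and put BSA in the wash and resuspension buffers. Most likely you are pelleting nuclei into sticky debris, which a 40 micron filter won't remove and fatty liver will worsen. The other suspects are DNA leaking from damaged nuclei and rough resuspension.

1. Keep the tissue frozen until it enters 1 to 2 ml of cold buffer. Use an isotonic buffer with 250 mM sucrose, 25 mM KCl and 5 mM magnesium chloride, keeping your 0.1% NP-40.
2. Start with about ten loose and ten tight strokes, stopping once the nuclei are free. Filter, then spin at 350 to 500 g for 5 minutes at 4 °C. Remove the fat layer first and transfer the resuspended pellet to a clean tube.
3. Mix the suspension with an equal volume of 50% iodixanol and layer it over 30% and 40% layers. Spin at 3,000 g for 20 minutes in a swinging bucket with the brake off, and collect the band at the 30/40 interface.
4. Dilute at least fivefold in resuspension buffer with 1% BSA and 0.1% Tween-20, and spin at 500 g for 10 minutes. Use low-bind tubes and wide-bore tips, and resuspend in a small volume first.
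5. Count with DAPI so that debris and droplets are ignored, mixing just before sampling. Aim for duplicates within 20%, then tagment 50,000 nuclei promptly.

To identify the cause, look at DAPI-stained samples before and after the first spin. Intact nuclei stuck in unstained material point to debris. Stained strings mean rupture, so reduce the strokes or halve the detergent. Avoid DNase at this stage.

Rehearse through to a library on spare fatty liver, since lean tissue behaves differently. Split each real piece on dry ice to keep a reserve, and mix diet groups within batches. If the gradient loses too much, use a single 29% cushion, or sort the nuclei, including the polyploid peaks.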